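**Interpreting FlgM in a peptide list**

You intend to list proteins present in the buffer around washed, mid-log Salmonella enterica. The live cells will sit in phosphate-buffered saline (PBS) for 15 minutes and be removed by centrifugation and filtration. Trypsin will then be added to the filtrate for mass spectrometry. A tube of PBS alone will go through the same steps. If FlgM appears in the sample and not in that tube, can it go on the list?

Yes, subtract the blank as usual and list FlgM as present in the buffer.

Trouble arises when live Salmonella enterica are briefly exposed to trypsin and compared with untreated cells to identify surface proteins. There, secreted FlgM and, in some strains, Sip proteins appear with trypsin but go undetected in the digested control, so subtraction does not establish location.

In your design, the cells are gone before trypsin is added. The enzyme cannot act on them, and you are not relying on an untreated cell sample to represent secretion. Whatever explains the discrepancy in surface experiments, a protein identified in your filtrate and absent from the blank came from the cell suspension.

1. Incubate the washed cells in 1 mL PBS for 15 minutes at 37°C, alongside the PBS blank.
2. Spin both tubes and pass the liquid through 0.2 µm filters, so that no cells enter the digest.
3. Combine 0.5 mL of each filtrate with 0.5 mL PBS and 2 µg trypsin. Digest for 20 hours at 37°C.
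4. Remove the trypsin with a 10 kDa spin filter and collect the peptides that pass through.
5. Identify the peptides by mass spectrometry, using your normal confidence thresholds.
6. Remove hits explained by the blank, such as keratins and trypsin fragments.
7. Annotate the remaining proteins as secreted, surface-anchored or cytoplasmic. As in any supernatant analysis, note ribosomal proteins and elongation factor Tu as signs of lysis.

The blank has one job here, which is to reveal contamination from reagents and handling, and it does that job in the ordinary way. You need no additional control or localisation experiment. Report FlgM with the other proteins detected in the cell-free buffer.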